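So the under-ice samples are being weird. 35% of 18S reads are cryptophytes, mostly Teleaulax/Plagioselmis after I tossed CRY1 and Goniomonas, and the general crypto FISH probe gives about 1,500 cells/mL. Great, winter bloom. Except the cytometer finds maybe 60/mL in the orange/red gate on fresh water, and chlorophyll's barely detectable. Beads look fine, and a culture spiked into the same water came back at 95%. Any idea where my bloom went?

My best bet is that the cells are there but mostly colourless heterotrophs, with your 60/mL being the real phototrophs. A general probe counts both kinds, and tossing CRY1 and Goniomonas needn't leave only phototrophs, because other colourless cryptophytes appear to get classified with photosynthetic genera. Their identity is uncertain, so check the cells themselves.

Starved, bleached Teleaulax come second, since beads and a healthy culture only show that you can detect bright particles. Either way, 1,500 normally pigmented cells/mL should give measurable chlorophyll, so I wouldn't call it a bloom yet.

Examine a fresh, lightly glutaraldehyde-fixed sample with DAPI under blue and green excitation. Restore the discarded reads, check your probe's coverage, and hybridise spare filter sections separately with the general and CRY1 probes, including a nonsense probe control for false positives. Score each positive cell for plastid fluorescence, running your culture alongside, since FISH ethanol steps can strip pigment.

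Mostly plastid-free cells would settle it, even if they're CRY1-negative. Subtract CRY1 from the colourless total to estimate the other heterotrophs. If few remain, small CRY1 cells could dominate the FISH count while Teleaulax/Plagioselmis, with more rRNA gene copies per cell, dominate the reads.

If you find faint plastids instead, rerun fresh water with SYBR Green, triggering on green, and look below your orange gate. If the Teleaulax reads remain unexplained, check a Lugol's sample for Mesodinium, which retains their nuclei as well as their plastids.

Report pigmented and colourless cells separately, base any bloom curve on the pigmented counts, and label the reads as both kinds combined.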